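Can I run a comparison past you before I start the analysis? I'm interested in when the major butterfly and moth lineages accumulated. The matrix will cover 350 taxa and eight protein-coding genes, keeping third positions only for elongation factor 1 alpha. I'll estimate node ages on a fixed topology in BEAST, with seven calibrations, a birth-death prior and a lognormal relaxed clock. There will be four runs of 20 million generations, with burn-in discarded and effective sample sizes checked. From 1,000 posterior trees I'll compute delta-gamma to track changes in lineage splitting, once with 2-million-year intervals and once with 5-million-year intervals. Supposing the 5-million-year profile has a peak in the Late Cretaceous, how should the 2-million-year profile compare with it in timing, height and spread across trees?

Delta-gamma is the change in gamma between successive time slices. Both profiles use the same trees, so they sample the same gamma curves and share the same dating uncertainty. Shorter steps divide a sustained rise into smaller increments, each depending on fewer nodes, which move between intervals more readily across trees.

Expect the 2-million-year peak at about the same Late Cretaceous time, but lower and possibly split. For a smooth rise it would be roughly two-fifths as high, while an abrupt burst would shrink less. Dividing by interval length would largely remove that difference. Its spread across trees should be smaller in absolute units, but larger relative to the peak.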